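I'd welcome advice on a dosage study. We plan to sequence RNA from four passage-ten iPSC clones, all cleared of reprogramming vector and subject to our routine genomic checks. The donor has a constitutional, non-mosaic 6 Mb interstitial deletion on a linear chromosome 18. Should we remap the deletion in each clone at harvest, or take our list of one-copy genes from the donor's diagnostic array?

Lingering reprogramming factors often distort expression, but your clones are already clear of the vector. The real question is whether a map can be trusted after many rounds of copying, and that depends on whether the thing mapped tends to change.

With a ring chromosome, I would insist on measuring each line at harvest. Rings in iPSCs can lose large segments while still appearing in every metaphase, probably because exchange between circular sister chromatids produces interlocked or double-sized rings that tear at division.

That process needs a circle, and your chromosome is linear. Its sisters separate normally after an exchange, and an interstitial deletion leaves both telomeres in place, so the deletion should be inherited with its boundaries unchanged. Take your one-copy genes from the donor's array and go ahead.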